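Periodically switching a tone's interaural phase makes the measured 40 Hz auditory steady-state response (ASSR) larger on average than in a diotic control (the same sound in both ears), even though the envelopes are identical. Treating the ASSR as a recording quality check that should match across conditions can therefore make you distrust or discard good data. The increase occurs in human EEG with 6.8 Hz switching and 40.8 Hz amplitude modulation, whereas 81.6 Hz modulation gives no detectable difference. Be alert whenever you compare envelope responses across conditions and one adds a periodic change whose rate divides evenly into the modulation rate.

The switching response has harmonics that the control lacks. Regular switching at envelope minima puts one harmonic frequency exactly in the ASSR bin (6 × 6.8 = 40.8 Hz), so longer epochs cannot separate them. A possible explanation for the increase is that this harmonic adds to the ASSR, while the twelfth, at 81.6 Hz, is too weak to matter. Alternatively, interaural phase differences could change the 40 Hz response itself.

1. If you need the ASSR to match across conditions, modulate at 81.6 Hz instead of 40.8 Hz, keeping the switch rate at 6.8 Hz. This also enlarges the switching response, without detectably improving its signal-to-noise ratio. Agreement at 81.6 Hz is a workable quality check, though not proof of good recordings.

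2. In pilot or existing interleaved data, compare conditions in the ASSR bin and at the neighboring harmonics (34.0 and 47.6 Hz for 40.8 Hz modulation). Also compare noise in nearby nonharmonic bins and artifact rejection rates. An ASSR difference in either direction, with matching noise and rejection rates, is not enough reason to reject data.

3. If the data are already collected, or your question concerns the 40 Hz response itself, keep that rate. The first thing to try is then to judge quality from noise and rejection rates, and to measure envelope encoding from the diotic trials.

The increase is known for a 500 Hz carrier with ±90° switching, recorded at the right mastoid in mostly older adults. With other carriers, rates, electrodes, listeners or kinds of periodic change, its size and direction could differ, so run step 2 and confirm that your ASSR is well above noise before relying on either rate. If the ASSR is your quality check and you are free to choose the rate, modulate near 80 Hz.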